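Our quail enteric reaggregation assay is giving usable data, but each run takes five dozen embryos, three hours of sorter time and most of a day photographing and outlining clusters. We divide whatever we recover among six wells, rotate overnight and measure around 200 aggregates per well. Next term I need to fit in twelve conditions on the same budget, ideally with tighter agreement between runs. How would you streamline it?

I'd move to smaller wells with a fixed cell number and automate the measuring. Dividing up whatever you recover makes density vary with yield, which is probably a major source of disagreement between runs. Above roughly 0.5 million per ml, these cells tend to form smaller, much more numerous aggregates, so your best sorts may give your smallest clusters.

- Scale down to low-attachment 48-well plates, starting at about 200 µl and 0.3 million cells per ml, where counting errors should barely affect size. Count after recovery from sorting. Twelve wells need 720,000 cells. Retune the rotation speed, because smaller wells swirl differently.
- Run all twelve conditions from each sort in randomised positions, giving spare cells to extra controls. Compare with the same run's control across three or four runs.
- Take a few low-power images per well and batch-process them with Fiji's thresholding and Analyze Particles. Validate the macro against your old hand outlines, and try ilastik if thresholding struggles.
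- Measure 50 to 100 aggregates per well, since more adds little when most variation lies between preparations.

Pilot this alongside your current format using a control and one treatment with a known effect. The crowding threshold may differ in your wells, so check that size holds steady either side of your chosen density. Fill unused wells with PBS to limit evaporation.

If small wells swirl poorly, use stationary, round-bottomed, low-attachment 96-well plates with 2,000 cells each. That could also cut embryos and sorter time, although it measures compaction of one aggregate rather than aggregation under shear.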